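Within a day, a potent transcription factor can reshape a mouse stem cell's gene expression. I read that those cells then divide slowly and die more often while their neighbours multiply, so a pooled screen harvested days later loses its strongest hits.

My other reading concerned CD69, a marker of T cell activation. It climbs towards a plateau, letting a weak receptor draw level with a strong one overnight, though they differ clearly at four hours. Both experiments keep running after the informative moment, and the evidence drains away.

Now for my own job.

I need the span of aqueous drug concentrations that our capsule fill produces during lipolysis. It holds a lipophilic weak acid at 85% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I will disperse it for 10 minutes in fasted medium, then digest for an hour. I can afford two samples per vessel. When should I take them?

I too am starting a reaction whose early effects may not last. Enzyme is my stimulus, and redissolving drug would close the gap as the weak receptor does. Spending a sample on the endpoint would make the span look too small.

The analogy cannot tell me where the extremes lie, but experience with this type of fill suggests an answer. The top comes during dispersion, when drug in fine droplets counts as aqueous. The bottom comes in the first minutes of digestion, when drug moves into dense oil and precipitate, from which some later returns. I will sample just before enzyme and 5 minutes after, inhibit lipase immediately, and spin both at 9,800 g and 37 °C for 15 minutes. The first should assay near the total and the second well below it.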